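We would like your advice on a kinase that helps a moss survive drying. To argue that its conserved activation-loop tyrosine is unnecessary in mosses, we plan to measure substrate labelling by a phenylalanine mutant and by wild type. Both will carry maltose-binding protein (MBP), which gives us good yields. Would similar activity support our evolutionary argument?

Your whole argument rests on MBP fusions. Arabidopsis SnRK2.6 with this kind of substitution can look active with MBP and nearly dead with glutathione S-transferase (GST), while wild type tolerates both. The tag may not be to blame, but check your moss enzyme. Assay mutant, wild type and a kinase-dead control with both tags, side by side at equal molarity, and compare initial rates across fresh preparations. Count a mutant that fails with either tag as impaired for now. Hold the evolutionary claim until it restores drying tolerance in knockout moss.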